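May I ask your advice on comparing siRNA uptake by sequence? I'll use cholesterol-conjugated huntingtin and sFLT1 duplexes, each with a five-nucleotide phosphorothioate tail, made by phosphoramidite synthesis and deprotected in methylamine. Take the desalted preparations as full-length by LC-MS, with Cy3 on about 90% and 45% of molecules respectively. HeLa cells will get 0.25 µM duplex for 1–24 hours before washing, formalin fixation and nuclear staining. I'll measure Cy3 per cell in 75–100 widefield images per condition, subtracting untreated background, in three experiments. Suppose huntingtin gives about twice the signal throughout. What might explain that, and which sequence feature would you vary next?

The microscope counts Cy3, whereas the dose counts all duplexes. At 0.25 µM, the huntingtin preparation supplies about 0.225 µM labelled duplex and sFLT1 about 0.113 µM. Equal uptake therefore predicts a twofold signal difference at every time point. This holds even if uptake saturates, provided labelled and unlabelled molecules compete similarly.

The labelling gap could arise from incomplete dye coupling or from methylamine, which can damage cyanine dyes while deprotecting the RNA. Desalting removes small molecules but retains unlabelled oligonucleotide, so full-length material need not be fluorescent. Those dark molecules still carry cholesterol and the phosphorothioate tail, and still enter cells. Subtracting untreated background does not correct for them.

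Cy3 also has effects of its own. Its brightness depends on neighbouring bases, and its hydrophobicity can add to membrane binding. Either could alter the corrected ratio, although cholesterol should dominate membrane association, and there is no remaining difference here that requires such an explanation.

Cholesterol and phosphorothioates also bind serum proteins and plastic, washing can leave surface-bound duplex, and formalin can allow some redistribution. Both duplexes share these chemistries and treatments, as well as the nuclear stain. These steps could affect absolute signal, but are unlikely to produce a steady twofold bias between them.

The likeliest explanation is thus the labelled fraction: dividing the signals by 0.90 and 0.45 gives essentially equal uptake. No sequence feature should be varied on this evidence. The next step is to purify both labelled strands by HPLC, or remake them with milder deprotection or post-synthetic labelling, then confirm matched labelling and fluorescence per mole of duplex. A quick check is to dilute the huntingtin preparation 1:1 with its unlabelled counterpart, keeping 0.25 µM total. The two time courses should then coincide, and only a persisting difference would justify sequence variants.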